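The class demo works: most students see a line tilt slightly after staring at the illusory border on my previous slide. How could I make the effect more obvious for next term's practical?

Show two illusory borders tilted in opposite directions, one on each side of a fixation dot, then replace them with two vertical lines in the same positions. The lines should appear to splay apart, which roughly doubles the difference and is much easier to notice than a single line's tilt.

- Tilt the borders about 15 degrees from vertical, where the aftereffect is usually strongest.
- If the test slide is plain, try black test lines on a copy of the inducing pattern, since aftereffects tend to transfer better between similar backgrounds. Remove the offsets so no border remains, and place the background lines midway between their old positions.
- Adapt for 45 to 60 seconds, with 5 to 10 second top-ups before repeats. Remind students to keep looking at the dot.
- Switch with no slide transition and show the test for about half a second, since the effect fades with inspection.
- Make the borders vivid with dense, high contrast inducing lines. Shifting those lines about twice a second while the border stays put reduces afterimages.
- Try illusory borders as the test too, since they often show a larger effect than real lines.
- Dim the room and keep the test away from screen edges, which give away true vertical.

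Show the test pair first, on its final background, so everyone agrees it is parallel, and take a vote on the direction before revealing the prediction. Then swap the adapting tilts to reverse the effect. If students have their own screens, use those, because viewing a projector from the side distorts the angles.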